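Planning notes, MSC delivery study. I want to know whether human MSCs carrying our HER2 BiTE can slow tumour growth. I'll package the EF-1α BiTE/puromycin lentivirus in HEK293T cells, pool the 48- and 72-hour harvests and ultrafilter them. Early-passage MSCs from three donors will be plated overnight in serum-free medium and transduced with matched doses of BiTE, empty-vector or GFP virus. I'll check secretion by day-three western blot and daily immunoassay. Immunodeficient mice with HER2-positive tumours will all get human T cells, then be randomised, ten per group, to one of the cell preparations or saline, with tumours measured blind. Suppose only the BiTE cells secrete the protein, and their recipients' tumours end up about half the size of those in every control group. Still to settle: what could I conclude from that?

Your transduction method is most at home with robust cell lines and cargoes that stay inside the cell. It assumes that the recipients tolerate the procedure and that the concentrated harvest delivers little of consequence besides virus. Both assumptions deserve a look with primary MSCs and a secreted protein.

MSCs are more sensitive than established lines, and serum withdrawal, transduction and any puromycin selection could shift their phenotype or differentiation capacity. Early-passage MSCs generally retain their defining features after lentiviral transduction, however, and your empty-vector and GFP cells receive matched virus doses and handling. To explain the result, a change would have to be specific to the BiTE cells and strong enough to halve tumour size independently of the BiTE. That is unlikely. A marker panel and differentiation assay would support calling the product MSCs, but the efficacy comparison doesn't depend on them.

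As for the harvest, EF-1α is active in HEK293T cells, so they will secrete BiTE during packaging, and ultrafiltration may retain some alongside the virus. This could contribute to your earliest immunoassay readings. To account for the tumour effect, though, enough would have to survive medium changes and cell washing to act throughout tumour growth. The residue should be tiny, and a conventional BiTE clears from the circulation within hours. Continued accumulation in fresh medium in your daily assay would confirm that the MSCs are making it.

You could therefore conclude that BiTE-secreting human MSCs slow the growth of these HER2-positive tumours in mice given human T cells, leaving them about half the control size. Since every group has T cells, and the vector controls cover the MSCs and transduction, the benefit is reasonably attributed to BiTE expression. T-cell redirection against HER2 is the likeliest mechanism. Claims of antigen specificity, tumour homing or superiority over injected BiTE would need their own comparisons.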